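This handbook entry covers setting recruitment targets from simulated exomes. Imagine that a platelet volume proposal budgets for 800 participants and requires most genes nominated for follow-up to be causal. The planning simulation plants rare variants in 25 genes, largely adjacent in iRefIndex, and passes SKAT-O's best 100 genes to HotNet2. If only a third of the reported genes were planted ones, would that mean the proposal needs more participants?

It would not establish that, since heating 50 or 100 genes is enough to push precision below half.

1. Reselect the input at FDR < 0.5, taking the 20 smallest p-values if fewer pass. This matters most, because HotNet2 behaves like a filter on its shortlist.
2. Avoid substituting FDR < 0.05 or a local FDR inflection. The former costs sensitivity or prevents a run, and the latter is unstable.
3. Rerun with −log p heat on the selected genes and zero elsewhere. Precision should be around 90% at this size, against around half with 200 participants.
4. Recalculate using an edge threshold rule that you could apply to real data. The figures above assume the best threshold, which requires knowing the causal genes.
5. Schedule a check for the real cohort, since 20 is only a software minimum. Keep the top 20 and repeatedly move the next-ranked scores to random genes of similar degree. Expand only if the originals are reported clearly more often.
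6. Set the recruitment target from step 4, because it reflects the analysis you can actually perform.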